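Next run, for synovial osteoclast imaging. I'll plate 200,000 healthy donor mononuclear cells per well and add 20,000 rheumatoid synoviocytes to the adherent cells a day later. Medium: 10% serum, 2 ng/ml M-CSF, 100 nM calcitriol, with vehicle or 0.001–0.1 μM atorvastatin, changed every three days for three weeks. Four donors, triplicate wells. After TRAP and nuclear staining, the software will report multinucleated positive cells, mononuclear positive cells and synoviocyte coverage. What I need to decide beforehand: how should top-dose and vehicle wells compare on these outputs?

Calcitriol induces RANKL on the synoviocytes, and M-CSF keeps the adherent monocytes alive while they become TRAP positive and fuse. Atorvastatin restricts mevalonate supply and so the prenylation of small GTPases, which tends to reduce both RANKL support and precursor fusion.

Could three weeks of drug lower the count simply by killing either population? Statin killing of synoviocytes and monocytes generally takes micromolar concentrations, roughly ten to a hundred times my top dose. Medium changes renew the dose without stacking it, and 10% serum supplies cholesterol throughout, so appreciable death at 0.1 μM is unlikely. It would also show up as lost mononuclear cells or thinner coverage, both of which I already measure.

I expect top-dose wells to have fewer TRAP-positive cells with three or more nuclei than vehicle wells, similar or somewhat higher numbers of mononuclear positive cells, and essentially unchanged synoviocyte coverage. The size of the drop will vary by donor, so I'll average triplicates, compare within each of the four donors, and read that pattern as inhibited osteoclast formation.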